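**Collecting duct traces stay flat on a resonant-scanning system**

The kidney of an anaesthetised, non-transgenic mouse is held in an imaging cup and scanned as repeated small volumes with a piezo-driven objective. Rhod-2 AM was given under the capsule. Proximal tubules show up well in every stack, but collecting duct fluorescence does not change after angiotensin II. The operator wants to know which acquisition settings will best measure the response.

**Likely cause.** The ducts probably contain almost no dye. The subcapsular route favours proximal tubules, and neither slower scanning nor blocking export with sulfinpyrazone will correct that.

**Remedy.** Switch to micropuncture. Give a filterable green tracer intravenously and find the distal segments, which fill late. Using a sharp pipette a few micrometres across, slowly deliver Rhod-2 AM into one of them or the interstitium beside it. Try 100–200 µM in saline from a DMSO stock, treat several sites and wait about 30 minutes.

**Verification.** Support for this route is qualitative and limited, so inspect each preparation. The branching, cobblestone ducts should have brighter cytoplasm than those in uninjected areas, and fluid should still pass through them. End with local ATP before scoring any cell as negative.

**What to expect afterwards.** Some cells may now flash to about three times their resting brightness without any drug. Do not credit an isolated flash to angiotensin II. Acquire at about 1 Hz for equal times before and after dosing, and compare changes in mean F/F₀ and peak rate with those in vehicle-treated mice.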